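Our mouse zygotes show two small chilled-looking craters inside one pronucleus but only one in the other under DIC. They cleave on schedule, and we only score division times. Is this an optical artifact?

Those are almost certainly nucleolus precursor bodies, which are real, normal structures in mouse pronuclei. Only the crater effect is optical. They are dense spheres with a different refractive index from the surrounding nucleoplasm, and DIC shades one side bright and the other dark, so they look like pits or bumps.

Two in one pronucleus and one in the other is an ordinary pattern. Each pronucleus usually starts with several small bodies that fuse over time, and the maternal and paternal pronuclei need not keep pace. They disappear around nuclear envelope breakdown and form again in the two-cell nuclei. Their appearance is not a sign of chilling.

If you want to confirm it, focus slowly through one pronucleus. The bodies will come into focus within it and stay with the embryo when you move the dish, whereas dirt in the optics stays fixed in the field. You may also find another one in a different plane.

Since your embryos cleave on schedule, there is no reason to exclude them or change anything. The bodies can even help your scoring, because their disappearance along with the pronuclear outlines tells you that first mitosis has begun.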